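When does a flat readout conceal a response?

A plasmid injected into zebrafish embryos can be edited by Cas9 yet seem almost untouched in whole-embryo DNA. Unedited copies in the cytoplasm probably drown out the edited nuclear ones, so nuclei are isolated before a guide is judged.

Bacteria near an antibiotic's inhibitory dose can shift their Raman spectra, which report chemical composition, in opposite directions. The mean then looks untreated and suggests resistance, so cells are classified individually. Both misleading readouts merge parts that respond differently.

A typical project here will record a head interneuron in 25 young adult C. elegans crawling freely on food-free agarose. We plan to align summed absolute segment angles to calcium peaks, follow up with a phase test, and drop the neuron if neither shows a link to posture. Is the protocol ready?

The decision rests largely on an aggregate, in which steady parts dilute a change and opposing parts subtract from it. Here the parts are undulation and turning, whose amplitudes tend to move inversely. They offset each other like the bacteria, so we could discard a relevant neuron as one might an active guide. However, they share one body, and must be separated by calculation within each frame.

Total bending can miss this trade, and a phase test can miss amplitude changes with no preferred phase. Amend the protocol as follows.

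1. Derive eigenworms, the principal components of posture, from pooled wild-type frames covering travel and turns.
2. Reconstruct undulation from the first two, and take the entire residual as turning.
3. Sum absolute angles for each mode.
4. During forward movement only, average each amplitude around peaks, beginning with one- to two-second windows.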